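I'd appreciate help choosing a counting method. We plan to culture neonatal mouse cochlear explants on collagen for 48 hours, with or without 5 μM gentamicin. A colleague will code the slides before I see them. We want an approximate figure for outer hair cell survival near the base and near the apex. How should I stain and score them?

Observer bias is what most people would ask about, and the coded slides remove that concern.

The standard method counts hair bundles, letting a fragment represent a whole cell. That goes wrong if the treatment often destroys cells while sparing the fragment. Cisplatin is the case to remember: it decapitates roughly 7% of hair cells in such cultures, so each bundle must be checked for a body.

Your drug, though, is gentamicin. At 5 μM for 48 hours in this preparation, it leaves only about 2% of cells decapitated, and bundles are a reasonable approximation of survival.

Go ahead with phalloidin alone. Count outer hair cell bundles along 220 μm stretches located 20% of the way from each end. Keep the two regions separate, because gentamicin can spare the mid-apical one. For each region, divide the mean treated count by the mean control count and multiply by 100.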